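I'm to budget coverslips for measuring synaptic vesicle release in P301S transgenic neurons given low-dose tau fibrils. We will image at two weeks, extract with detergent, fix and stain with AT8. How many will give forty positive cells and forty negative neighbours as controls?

My count relies on negatives identified after a stripping step. Loosely held material goes first, and then looks naturally absent. Washed myosin pulldowns can similarly miss calmodulin, a real partner, probably because it detaches quickly. I could lose soluble phospho-tau, count affected neurons as controls and dilute the effect.

Extraction can hide widespread seed-induced AT8, but reports conflict, so I'll pilot before budgeting. I'll fix seeded and unseeded cultures in 4% paraformaldehyde, permeabilising afterwards. If AT8 separates them, I'll classify unextracted, score early pathology separately and budget from the remaining negatives. If both are bright, I'll use MC1, pFTAA or extraction, without an early class. Either way, I'll reserve unseeded P301S coverslips to test whether inclusion-negative neighbours release normally.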